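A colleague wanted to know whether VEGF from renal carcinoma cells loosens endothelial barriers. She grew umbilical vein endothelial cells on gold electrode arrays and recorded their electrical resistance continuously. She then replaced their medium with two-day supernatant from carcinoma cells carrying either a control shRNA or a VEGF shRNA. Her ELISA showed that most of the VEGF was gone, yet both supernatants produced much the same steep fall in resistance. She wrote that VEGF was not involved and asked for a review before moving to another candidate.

The conclusion is premature because the supernatants were compared only at full strength. Tumour medium can be so potent that leftover VEGF, together with other secreted factors, still drives a nearly maximal response. Electrodes cannot reveal a difference to which the cells barely respond.

As an illustration, let response = C/(C + EC50), where C is ligand concentration and EC50 gives half the maximum. Starting at 100 times the EC50, a 90% knockdown moves the response from 99% to 91%. Dilute both media twenty-fold and the same knockdown moves it from 83% to 33%.

She should repeat the work as follows.

1. Confirm VEGF depletion by ELISA with several independent hairpins.
2. Record responses to control supernatant undiluted and at 1:5, 1:20, 1:50 and 1:100 in serum-free medium, going further if the resistance drop has not shrunk. Include diluent alone, since changing medium itself disturbs the trace.
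3. Choose a dilution at which the drop is just short of its plateau and well clear of the diluent trace. Fix it before starting independent replicates.
4. Dilute control and knockdown supernatants identically, warm them, and completely replace the medium on starved monolayers. Analyse the recording from the first minutes, because junctional changes can be brief.
5. Add recombinant VEGF to the diluted knockdown supernatant, matching the concentration in diluted control, and check that the drop returns.
6. Compare with a neutralising antibody and VEGFR2 inhibition. If receptor blockade outperforms knockdown, suspect residual VEGF or another ligand for that receptor.

Saturation is only a likely explanation until the series has been run. If undiluted medium proves submaximal already, she needs no dilution. If a difference emerges on dilution, it shows that VEGF contributes at that dose, without establishing necessity at full strength or in a tumour. Her report should give the dilution and retain the original traces.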